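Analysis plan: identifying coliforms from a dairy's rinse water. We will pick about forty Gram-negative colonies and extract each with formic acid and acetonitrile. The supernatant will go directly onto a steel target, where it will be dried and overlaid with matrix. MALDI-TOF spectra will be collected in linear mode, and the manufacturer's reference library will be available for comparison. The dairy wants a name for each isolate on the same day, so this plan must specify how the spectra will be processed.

We will match the spectra to the reference library with the standard settings.

Extracts of this kind need a different analysis when they receive a brief, hot trypsin digest and go on to LC-MS/MS. Many of the resulting peptides retain three to five uncut sites, and a database search allowing only two missed cleavages loses more than half of the identifiable peptides. For that workflow, one starts at five and compares limits at a fixed false discovery rate.

Our supernatant, however, goes straight onto the target. No protease is added, the peaks come from intact proteins, and the software compares peak patterns without generating candidate peptides. There is therefore no cleavage limit to choose.

We will calibrate with the usual standard, include a matrix blank and a known control strain, and apply the manufacturer's score thresholds for genus and species. Isolates with weak spectra will be spotted again, and ambiguous matches will be reported only to the level their scores support. The routine fingerprinting procedure will be used unchanged.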